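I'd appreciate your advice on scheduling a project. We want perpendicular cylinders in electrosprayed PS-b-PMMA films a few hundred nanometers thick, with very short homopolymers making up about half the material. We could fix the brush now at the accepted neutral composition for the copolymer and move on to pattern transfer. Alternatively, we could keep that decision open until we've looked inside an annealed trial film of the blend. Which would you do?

Keep the decision open until you've looked inside the blend. In films like yours, well-ordered cylinders lie parallel to the substrate on a 69% styrene brush, almost exactly where the neat copolymer rules predict perpendicular ones. Fixing the brush now could leave you developing pattern transfer for cylinders that point the wrong way.

Use the accepted composition as your first guess, and process the trial film exactly as you intend to process the rest. Collect GISAXS and image a fractured edge by SEM. Settle on a brush when the blend's cylinders run perpendicular from top to bottom.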